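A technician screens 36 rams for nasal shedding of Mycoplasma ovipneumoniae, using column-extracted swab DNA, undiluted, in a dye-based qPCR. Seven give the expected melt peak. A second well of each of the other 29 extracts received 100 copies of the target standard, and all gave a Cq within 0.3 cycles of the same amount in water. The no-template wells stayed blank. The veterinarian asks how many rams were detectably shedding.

Question 1. When does undiluted swab DNA give misleading negatives?

Answer. It does so when inhibitors pass through extraction and delay or block amplification. A 1:10 dilution can then reveal many more positives.

Question 2. Is that happening here?

Answer. No. A small amount of added target amplified on time in every negative extract, so those reactions were working normally.

Question 3. What should the technician do?

Answer. She should keep the undiluted results and report detectable nasal shedding in seven of 36 rams. Diluting would only risk losing weak positives.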